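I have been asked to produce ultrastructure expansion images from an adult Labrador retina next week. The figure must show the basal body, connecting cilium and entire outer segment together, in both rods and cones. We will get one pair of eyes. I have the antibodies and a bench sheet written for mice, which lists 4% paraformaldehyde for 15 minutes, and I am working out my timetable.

I must fix the eyecups for 3 hours in 4% paraformaldehyde and then for 24 hours in 2%, before cutting any punches. Following the bench sheet would leave the outer segments fragmented and bloated, however tidy the tubulin looked. My instinct is to worry about extra crosslinking, but expansion should stay near fourfold, with centrin and CEP290 in their usual places. The shortest adequate time is unknown, so I will book all 27 hours. I will also save an unexpanded section for comparing rhodopsin and cone arrestin outlines.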